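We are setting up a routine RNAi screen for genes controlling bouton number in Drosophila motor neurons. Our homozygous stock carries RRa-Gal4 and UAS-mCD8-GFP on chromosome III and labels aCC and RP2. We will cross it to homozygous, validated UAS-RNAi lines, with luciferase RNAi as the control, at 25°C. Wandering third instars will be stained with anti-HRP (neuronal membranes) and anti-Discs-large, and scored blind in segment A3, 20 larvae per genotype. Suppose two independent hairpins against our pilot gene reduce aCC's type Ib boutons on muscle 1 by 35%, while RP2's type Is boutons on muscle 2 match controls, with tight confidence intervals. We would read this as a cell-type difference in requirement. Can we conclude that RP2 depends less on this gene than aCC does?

Your reading needs both a real difference in phenotype and a comparable loss of the gene product in the two neurons.

The first looks well supported. Two independent hairpins make an off-target effect unlikely, and luciferase RNAi controls for Gal4, membrane GFP and engagement of the RNAi machinery. Anti-HRP shows boutons independently of the driver, while Discs-large helps separate Ib from Is. Blind scoring in one segment and tight intervals make it unlikely that a similar reduction on muscle 2 was simply missed.

The driver, though, does more than choose the cells. It also sets how much hairpin each makes, and when. Labelling both aCC and RP2 does not show that it drives them equally throughout larval growth, and your cross leaves the progeny with only one copy. Expression that is adequate in the homozygous stock could then be weak or patchy in one neuron. Even visible GFP would not settle this, because mCD8-GFP is stable and can persist after Gal4 activity has fallen.

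Could the existing controls catch that? Both hairpins rely on the same driver, so they would share the same bias. Their validation shows that they can work, but not how far they deplete the target in RP2. If aCC lost 80% of the protein and RP2 only 30%, you could get exactly your result with identical requirements. Nothing you describe excludes this.

You therefore cannot yet conclude that RP2 depends less on the gene. You could report that knockdown with this driver reduces aCC boutons on muscle 1 without detectably changing RP2 boutons on muscle 2. Run the screen, but before claiming a cell-type difference, measure the target protein, or failing that its transcript, in identified aCC and RP2 cells from the actual crosses against luciferase controls. Make that claim only if RP2 is depleted at least as thoroughly as aCC.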